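A luciferase reporter is meant to make plant cells glow when they sense the hormone cytokinin. But the introduced gene also runs without hormone. Rest the transfected cells overnight, and most of the response disappears into the background, probably because the light-producing enzyme has been piling up all along.

The Y512A version of the CLC-0 chloride channel has a job too: keeping one gate open so that a second, faster gate can be studied alone. The first gate nevertheless closes frequently, making the second seem more reluctant to open than it is. Each method relies on a process having stopped, when enough continues to distort the measurement. Consider what that means for research on ageing brains.

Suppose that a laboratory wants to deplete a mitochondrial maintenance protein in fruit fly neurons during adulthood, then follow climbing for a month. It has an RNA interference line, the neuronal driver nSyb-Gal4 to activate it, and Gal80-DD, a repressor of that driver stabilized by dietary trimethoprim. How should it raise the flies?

The repressed driver corresponds to the unstimulated reporter, and development to the overnight wait, during which consequences can accumulate. As with the two gates, one process would then be confused with another: faulty development would be scored as adult degeneration. Unlike the plant biologist, however, the fly researcher cannot skip the wait. The known remedy actually lengthens it, because cooling helps, probably by lowering Gal4 output to a level that the repressor can contain.

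At the customary 25°C, trimethoprim leaves enough activity for flies to emerge already impaired. The laboratory should mix the drug into food at 1 mM, keep experimental and control crosses at 18°C through pupation, and give newly emerged adults plain food at 25°C. Since healthy emergence rates and undetectable reporters cannot exclude leak, it should also test climbing on day 1 and look for mitochondrial defects in larval and day-old neurons.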